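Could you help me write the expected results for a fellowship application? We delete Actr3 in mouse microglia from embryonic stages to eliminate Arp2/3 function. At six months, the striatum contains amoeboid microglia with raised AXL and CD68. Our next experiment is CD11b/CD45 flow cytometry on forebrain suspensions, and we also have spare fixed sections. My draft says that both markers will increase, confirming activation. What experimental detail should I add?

Change the prediction first. I suggest writing, "We expect mutant microglia to remain CD45-low and separate into CD11b-high and markedly CD11b-low populations." Your draft assumes an inflammatory response, but developmental Arp2/3 loss can lower identity markers in some cells even as AXL and CD68 climb. Predicting higher CD45 would need independent evidence.

Then propose three steps.

1. Identify cells without demanding bright CD11b, which could exclude the most affected ones. Select viable CD45-positive singlets negative for CD3, CD19, Ly6C and Ly6G, with no P2RY12 or TMEM119 requirement. Examine their full CD11b distribution beside fluorescence-minus-one and Cre-only controls.
2. If the CD45-low band divides, give each mouse's low/(low + high) fraction and each population's CD45 and CD11b intensities.
3. Use your spare sections to score CD11b within an independent reference, either IBA1 validated against PU.1 in both genotypes or parenchymal PU.1 itself. Most cells may lack detectable CD11b there, although the flow proportion can differ.

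Tell reviewers that support comes from only one model and that these measurements will test whether yours behaves similarly.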